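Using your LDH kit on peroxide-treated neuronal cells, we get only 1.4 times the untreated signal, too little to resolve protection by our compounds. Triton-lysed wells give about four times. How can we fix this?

High background is the likeliest problem, usually from serum LDH, since even full lysis gives only fourfold. Compare cell-free medium with untreated wells. If they read similarly, use 1% serum or less and subtract the medium blank. If untreated wells are much higher, cells are leaking, so handle them gently and spin supernatants before sampling. If Triton wells saturate the reader, dilute all samples.

Your injury is also mild, at about 13% of maximum release. Titrate fresh peroxide from 100 to 800 µM in pyruvate-free medium for 24 hours, aiming for 40 to 60%.

If cells look dead but LDH stays low, add peroxide to a lysate to check for enzyme inactivation. If that lowers the signal, switch to an ATP assay or dead-cell stain.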